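An enzymologist would assume that deleting a polymerase loop at its published boundaries tests the loop. I read, though, that those boundaries can include a hinge residue that touches the DNA. Activity collapses and the loop gets the credit, yet returning that residue repairs it.

Likewise, deleting a bacterial gene for the iron scavenger pyoverdine can abolish a separate antimicrobial activity, possibly through shared machinery, so pyoverdine is credited with inhibition it barely causes. Both deletions take more than their names admit.

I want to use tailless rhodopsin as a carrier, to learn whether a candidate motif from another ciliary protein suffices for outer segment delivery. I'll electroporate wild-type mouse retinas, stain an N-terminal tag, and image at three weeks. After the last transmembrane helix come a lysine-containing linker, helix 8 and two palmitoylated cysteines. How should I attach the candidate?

"Tailless" could hide a second loss too, and I'd blame it on whatever I was testing. The tail is my loop, and the lysine my hinge, since it probably anchors the helix's cytoplasmic end. Cut flush, rhodopsin stays in the endoplasmic reticulum (ER) even with its own motif, so a good candidate could look dead.

ER exit may require lysine and motif together. I'll therefore build the bare truncation, lysine alone, candidate alone and both, with lysine plus rhodopsin's own motif as a reference for partial rescue. Untargeted proteins reach outer segments by default, so claiming targeting means beating an untargeted control. I won't reject the candidate or blame helix 8 until I've tested it with the lysine restored.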